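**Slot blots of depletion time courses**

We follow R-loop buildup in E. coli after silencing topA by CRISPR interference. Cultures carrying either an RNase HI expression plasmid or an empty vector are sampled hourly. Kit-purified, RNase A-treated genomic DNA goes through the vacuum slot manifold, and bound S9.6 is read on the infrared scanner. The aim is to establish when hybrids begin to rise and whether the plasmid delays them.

1. Split every time point into two 300 ng portions, because each needs its own background.
2. Add 2 units of RNase III to both. Double-stranded RNA survives RNase A, binds S9.6, and can rise with depletion and fall with the plasmid, imitating rescue.
3. Include RNase H in one to destroy hybrids.
4. Incubate for three hours at 37°C, phenol/chloroform-extract, precipitate, and load equally so that slots are comparable.
5. Plot the RNase III reading minus the double-digest reading, which should be almost blank. Only this loss represents hybrid.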